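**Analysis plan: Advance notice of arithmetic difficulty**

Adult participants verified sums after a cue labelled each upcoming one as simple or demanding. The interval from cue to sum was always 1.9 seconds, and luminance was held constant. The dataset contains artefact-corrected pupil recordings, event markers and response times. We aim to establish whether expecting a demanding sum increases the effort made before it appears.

The primary outcome will be the least-squares slope of pupil size over the second beginning 700 ms before the sum appears. We will estimate it from each participant's mean trace per cue and compare cues with a paired test, reading faster dilation as greater preparation.

Average size referenced to a pre-cue baseline will be secondary. Last-moment effort can steepen the trace well before an appreciable size gap develops, so that measure may miss it.

Because these boundaries are not widely validated, we will move each by 100 ms and report whether the effect keeps its sign.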